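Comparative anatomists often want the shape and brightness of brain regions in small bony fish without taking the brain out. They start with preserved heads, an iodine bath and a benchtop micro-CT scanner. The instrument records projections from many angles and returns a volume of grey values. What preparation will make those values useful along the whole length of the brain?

Each voxel is computed from rays that also cross everything in line with it. Lenses concentrate iodine, so rays through them lose their low-energy photons and become more penetrating. Reconstruction misreads this hardening as lower density, especially between the eyes.

Write the result as g(x) = t(x) − b(x), where t is the undistorted value and b is the deficit at position x. Air and water calibration yields a × g(x) + c, with constants a and c, so the term a × b(x) survives. Its size is unmeasured, and support comes only from early observations, but it can be reduced at its source.

Accordingly, before any iodine is applied, cut a small opening at each corneal rim, release the lens from its ligament and muscle, and lift it away gently. The eye cups stay behind, sparing the optic nerves any strain.

Access requires no further surgery, because iodine diffuses into a small closed skull within days. For a 9 cm fish, try four daily 50 mL baths of stirred aqueous 1% iodine and 2% potassium iodide (w/v). Scan between baths to confirm penetration and streak-free orbits.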